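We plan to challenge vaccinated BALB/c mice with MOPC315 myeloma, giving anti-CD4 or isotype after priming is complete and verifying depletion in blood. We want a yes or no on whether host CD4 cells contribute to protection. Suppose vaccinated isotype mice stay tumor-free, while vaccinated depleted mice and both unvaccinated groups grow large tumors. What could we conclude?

You are assigning an antibody's effect to one population, although it can act on anything displaying its target. That includes tumors of unexpected lineages. MOPC315 itself reportedly carries CD4, and anti-CD4 can reduce its growth, probably by direct action.

Consider the direction of that error, though. Suppressing the tumor misleads by keeping depleted mice looking protected, so it undermines a finding that protection is unchanged or improved. In your supposed result, the antibody turns tumor-free mice into tumor-bearing ones. It may be hindering the myeloma all the while, but hindrance cannot explain those tumors appearing. It could distort the size of the contribution, which you aren't estimating.

Go ahead with the ordinary design. If protection disappears as you describe, despite any restraint the antibody puts on the tumor, conclude that host CD4 cells contribute.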